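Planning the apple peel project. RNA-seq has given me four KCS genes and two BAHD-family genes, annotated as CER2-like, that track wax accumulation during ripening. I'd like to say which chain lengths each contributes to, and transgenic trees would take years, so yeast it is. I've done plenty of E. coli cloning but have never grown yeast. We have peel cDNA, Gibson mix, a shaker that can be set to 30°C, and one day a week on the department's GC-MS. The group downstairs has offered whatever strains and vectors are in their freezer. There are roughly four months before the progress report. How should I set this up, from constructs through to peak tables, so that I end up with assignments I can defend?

Express each KCS with and without each CER2-like, since these proteins modify elongation rather than elongate alone.

1. In month one, borrow the diploids INVSc1 and BY4743, and the constitutive vectors p426GPD and p425GPD. Gibson the KCSs into one vector and the CER2-likes into the other, then sequence. Add Arabidopsis CER6 and CER2 as positive controls (28:0 with CER6, 30:0 together).
2. In month two, transform INVSc1 with all fifteen combinations, including empty vectors, using lithium acetate/PEG. Colonies take three days at 30°C. Always omit uracil and leucine, and freeze glycerol stocks.
3. Pilot the controls, then test three transformants per combination. Grow 20 mL in 2% glucose for 72 hours. A 48-hour galactose induction (pESC-URA and pESC-LEU) can work too, but may miss the longest products. Which suits apple is uncertain, so keep it as a fallback.
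4. Heat dried pellets with 10 µg 23:0 standard in 2.5% sulfuric acid/methanol (80°C, two hours). Add saline, extract with hexane, dry and silylate.
5. Run on a 5% phenyl column to 320°C, with standards through C34. Allow four GC days, leaving month four for repeats and confirmation in BY4743.
6. Tabulate each chain length per dry weight and as mole percent.

Assign products only where increases replicate, comparing each KCS with empty vectors and each pair with both genes alone. Report upper limits as provisional, stating promoter, medium, time and host. Negatives are inconclusive, so check expression with a tag and try the CER2-likes with CER6. If native 26:0 masks shorter products, use an elo3 deletion strain, but test CER2-likes in the diploids, since deletion strains may hide extension.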